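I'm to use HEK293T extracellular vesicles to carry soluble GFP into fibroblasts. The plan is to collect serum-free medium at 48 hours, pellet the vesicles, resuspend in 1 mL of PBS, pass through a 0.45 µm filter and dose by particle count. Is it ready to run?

Contaminating bovine vesicles would be the usual objection, but there is no serum. I'm more interested in unanchored cargo having to survive a separation. Such steps can remove weakly held components while sparing whatever gets counted. Proteins paired by opposite charges, for instance, can part on a sizing column and seem never to have bound.

My particle count could stay normal while GFP escapes, and I would blame poor loading. For vesicles that is only a suspicion. With baculovirus, however, filtering the concentrate can severely reduce delivery of enclosed protein while barely lowering titre, probably by shearing the envelope.

I'll borrow that system's remedy: filter the dilute medium at 0.45 µm, then pellet and resuspend aseptically. Before allowing a final filtration, I'll try it on half a batch and compare fibroblast fluorescence at equal, non-saturating particle doses. If the filtered half delivers less, the step stays out.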